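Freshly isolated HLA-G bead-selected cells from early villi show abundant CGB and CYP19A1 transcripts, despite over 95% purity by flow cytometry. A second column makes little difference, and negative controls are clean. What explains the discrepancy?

The likeliest explanation is syncytiotrophoblast fragments carried through with your cells. Digestion breaks the syncytium into pieces rich in CGB and CYP19A1 RNA. These stain weakly for HLA-G and may also stick to cells or lodge in columns, so a second pass can recapture them. Flow may gate them out or count them as positive. Your 95% describes only gated events, whereas you extract the whole tube.

Stain some eluate with Hoechst and look under the microscope for large multinucleated pieces and anucleate blebs among the small, mononucleated EVTs. An hCG-beta stain on a cytospin will help identify them. Then compare both transcripts by qPCR in the eluate and in hand-picked small cells. A large drop supports carryover.

Next time, discard the first short, syncytium-rich digest after checking how many EVTs it contains. Include DNase and wash twice at about 200 g for five minutes. Before lysis, spread the eluate thinly in a dish, remove the large fragments with a micropipette under the microscope, and recheck. If there are too many, trial a strainer around 20 µm, checking for loss of large EVTs, since smaller fragments pass a 40 µm mesh. If the signal persists, plate on fibronectin for one to two hours and rinse before lysis. If you need uncultured cells, sort live, HLA-G-bright singlets instead and inspect those too.

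Less likely, the signal comes from the EVTs themselves, which can express some CGB early in gestation. That would survive fragment removal, although abundant CYP19A1 favours syncytium. Run matched whole villi and some picked fragments alongside to give you a scale.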